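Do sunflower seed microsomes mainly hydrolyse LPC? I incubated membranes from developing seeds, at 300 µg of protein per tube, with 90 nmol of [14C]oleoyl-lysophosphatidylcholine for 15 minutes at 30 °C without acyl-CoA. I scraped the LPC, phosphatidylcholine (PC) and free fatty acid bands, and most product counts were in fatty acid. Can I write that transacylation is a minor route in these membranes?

**Best answer:** Not yet, because your dose may have produced that split. You added 300 nmol/mg. Safflower microsomes hold about 14 nmol of LPC per mg, so if sunflower is similar you supplied some twenty times the resident pool. Such an excess can turn the main product from PC into fatty acid.

Determine your own pool by running an extract on TLC and quantifying the LPC band as methyl esters by GC with an internal standard. Then repeat with a matching dose, which would be about 4 nmol per tube at the safflower value. Recover signal through higher specific activity. Support for the high-dose shift is limited and its cause unknown, so run 0.5, 1, 2 and 5 times the pool side by side.

This time, scrape diacylglycerol (DAG) as well, because it is probably made from your new PC. Report (PC + DAG)/(PC + DAG + fatty acid).

Before calculating nanomoles, multiply the stock specific activity by added/(added + resident LPC). Otherwise a matched dose gives amounts about half their true size.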